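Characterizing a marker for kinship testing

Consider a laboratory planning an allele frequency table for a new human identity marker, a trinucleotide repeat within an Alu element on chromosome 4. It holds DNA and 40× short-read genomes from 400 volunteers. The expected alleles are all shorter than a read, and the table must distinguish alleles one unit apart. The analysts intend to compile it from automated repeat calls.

A table compiled straight from those calls could understate long alleles and overstate homozygosity. At the Alu-embedded GAA repeat in FXN, standard callers can mis-size longer normal alleles that fit within a read, and HipSTR often omits them. For the new marker this is only a risk, since ExpansionHunter can agree well with PCR at other loci.

The laboratory should therefore test its calls first. It sizes 12–24 samples by calibrated capillary analysis, deliberately including expected long-allele carriers and apparent homozygotes, among whom an omitted allele would hide. With identical repeat boundaries for both methods, it counts missed alleles and calculates each signed error as the sequencing count minus the capillary count. Any constant offset is corrected, and the correction is confirmed in new samples.

If the calls then resolve single units reliably, the table can be built from the genomes. If alleles go missing or errors are unpredictable, the laboratory should type all 400 volunteers by deep long-read amplicon sequencing, use one basecalling model, and verify a subset by independent sizing, because depth alone does not remove bias.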